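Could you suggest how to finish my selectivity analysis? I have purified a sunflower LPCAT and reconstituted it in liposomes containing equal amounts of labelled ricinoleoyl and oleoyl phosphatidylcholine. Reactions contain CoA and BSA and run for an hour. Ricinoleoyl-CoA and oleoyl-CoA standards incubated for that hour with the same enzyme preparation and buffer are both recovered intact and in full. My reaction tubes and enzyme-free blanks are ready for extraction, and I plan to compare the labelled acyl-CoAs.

A hasty analysis of the clear aqueous layer alone would underestimate transfer, because most acyl-CoA travels with the denatured BSA. Keep that protein, and your plan is sound.

A more serious error arises in yeast microsomes, where thioesterases rapidly convert ricinoleoyl-CoA to free acid while BSA shelters oleoyl-CoA. There you must sum free acid and acyl-CoA and verify CoA dependence with a scavenger. Your standards both survive a full incubation with your preparation, so that loss is absent and acyl-CoA is a fair measure.

1. Extract the reactions and blanks with acetic acid and chloroform/methanol.
2. Wash the aqueous layer together with the protein three times with chloroform to remove labelled substrate.
3. Saponify, acidify and extract the washed material.
4. Separate ricinoleic and oleic acids by thin-layer chromatography and count them.
5. Calculate transfer for each as (acyl-CoA dpm − blank dpm) / specific radioactivity.

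Report the ratio of these two amounts as the enzyme's selectivity under your conditions. You do not need a free acid correction.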